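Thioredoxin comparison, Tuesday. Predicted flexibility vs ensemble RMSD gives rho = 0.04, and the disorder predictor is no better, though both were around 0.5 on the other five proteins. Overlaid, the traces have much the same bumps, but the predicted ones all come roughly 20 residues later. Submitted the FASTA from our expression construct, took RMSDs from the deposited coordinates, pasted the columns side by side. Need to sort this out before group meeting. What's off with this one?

This is almost certainly a register error. Your construct FASTA probably includes an N-terminal tag and linker absent from the coordinates, so pasting the columns paired the wrong residues. A common His tag and thrombin leader adds exactly 20.

1. Align the FASTA with the sequence extracted from the coordinates to get the exact offset and reveal any gaps.
2. Join the columns by aligned position, drop unmatched residues, and confirm that the amino acids agree in every row.
3. Recalculate rho, ideally after rerunning both predictors on the deposited sequence, since the tag can affect nearby scores.

Take the shift from the alignment rather than maximising rho. If the sequences match, look for a displaced spreadsheet column. Give the other five the same check before group meeting.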